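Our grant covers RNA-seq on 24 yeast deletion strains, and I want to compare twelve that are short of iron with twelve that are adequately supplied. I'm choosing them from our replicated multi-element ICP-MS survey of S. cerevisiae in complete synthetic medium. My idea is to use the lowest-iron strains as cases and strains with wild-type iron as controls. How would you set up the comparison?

Fix the groups first, because your controls could include iron-deficient strains. In this medium, uptake mutants may gain molybdenum with Fe, Cu, Co, Mn and Zn unchanged. Only one screen supports that profile, and iron or copper can drop elsewhere, so check your fet3Δ and ctr1Δ entries. Draw candidate cases from high Mo, low Fe or low Cu (robust Z beyond about 3.5 in that direction), and bar all three from the controls. High Mo suggests iron shortage first, possibly through copper, and mitochondrial failure second. Before sequencing, check both groups by iron-regulon qPCR and glycerol growth with and without iron or copper.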